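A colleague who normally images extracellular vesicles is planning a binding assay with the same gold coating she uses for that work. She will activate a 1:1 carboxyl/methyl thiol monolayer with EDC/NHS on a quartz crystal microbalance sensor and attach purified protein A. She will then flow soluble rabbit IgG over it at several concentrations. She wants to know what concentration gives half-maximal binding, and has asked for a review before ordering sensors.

The coating suits this assay. It would deserve a challenge in her vesicle imaging, because in liquid AFM at least some exosomes appear shorter and fewer on it than on poly-L-lysine/glutaraldehyde mica. Converting their volumes to diameters still leaves them around half the size, so the coated mica is the better starting point for that job.

Here the attached material is purified protein A, and the result is a concentration read from a binding curve. There is no vesicle on the sensor, and no particle size enters the calculation. The undersizing of exosomes gives her no reason to change the chemistry.

She should form the monolayer on clean sensors, rinse them, and activate the carboxyl groups with freshly mixed EDC/NHS. Protein A should follow promptly in a buffer without primary amines, since Tris or glycine would compete for the activated groups. She should then quench with ethanolamine and wash until the baseline is steady. A second sensor, activated and quenched without protein A, will show how much IgG sticks nonspecifically.

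With temperature and flow held constant, she should run a buffer blank followed by increasing IgG concentrations that bracket the expected midpoint. The IgG should be diluted in the running buffer, and each response should be allowed to level off. Recording dissipation alongside frequency will show whether the layer is stiff enough for frequency shifts to track bound mass.

She should subtract the reference response, plot the plateau shifts against concentration, and fit a saturation curve. Protein A has several IgG-binding domains, so the midpoint is best reported as an apparent value for this surface. Repeating the series on independently prepared sensors will give its uncertainty.

The review recommends ordering the gold sensors and proceeding with EDC/NHS coupling.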